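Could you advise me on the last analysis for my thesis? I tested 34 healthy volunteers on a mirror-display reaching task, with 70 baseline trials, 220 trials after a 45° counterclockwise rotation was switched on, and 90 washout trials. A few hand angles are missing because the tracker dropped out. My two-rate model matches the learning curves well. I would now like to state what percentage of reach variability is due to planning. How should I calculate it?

Expect that percentage to change across trials, because the fast process appears to get noisier as it gets larger. Assuming constant noise could lose around three quarters of your fast planning variance and inflate execution variance, even with excellent learning curves.

Start by setting slow planning variance to s² and fast planning variance to s² + κ²x_f². Fit each volunteer by Kalman maximum likelihood, using the fast state's squared predicted mean plus its variance for x_f². Include execution noise in both measurement and update, and use zero gain at dropouts.

Then fix κ at zero and refit twice, with execution variance σ² and with σ² + λ²(previous error)². Scaling has only modest support so far, and AIC may be indecisive.

Your best discriminator is residual lag-one autocovariance. Subtract each person's noise-free curve, calculate it in running windows of 21 trials, and average over volunteers. Treat simulations from all three models identically. Planning deviations survive into the next reach and produce an early hump, while execution deviations trigger opposing corrections and produce a trough.

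If you find the hump, report the noise parameters and trial-averaged fast planning variance, noting that it may include conscious re-aiming.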